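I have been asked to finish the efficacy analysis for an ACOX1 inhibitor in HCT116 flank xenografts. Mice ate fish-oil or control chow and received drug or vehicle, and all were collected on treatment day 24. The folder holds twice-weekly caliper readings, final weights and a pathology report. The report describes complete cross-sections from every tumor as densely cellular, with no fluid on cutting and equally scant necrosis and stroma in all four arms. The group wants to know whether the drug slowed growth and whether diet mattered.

My first question is whether bulk is a fair measure of cancer here. On a fish-oil-rich diet, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and perhaps stroma keep the tumor large. When that happens, a gram of treated tumor holds less cancer than a gram of control tumor, and efficacy has to come from viable, pan-keratin-positive cells across whole sections.

The pathology report answers that question. It covers complete cross-sections from every mouse, and composition is alike in all arms. A gram means about the same thing throughout this experiment, so size and weight are adequate. I will do the usual analysis.

1. I will match each animal to its diet and treatment, check that starting volumes were balanced, and account for any missing readings.
2. I will calculate volume as length × width² / 2, taking the shorter diameter as width, and plot each mouse's growth curve.
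3. I will fit log volume with a mixed model containing time, diet, drug and their interactions, with a random intercept and slope for each mouse. Repeated readings from one animal are not independent. I will inspect the residuals to see whether straight lines describe the growth reasonably.
4. I will compare drug and vehicle growth rates within each diet. The time-by-diet-by-drug term will test whether diet changes the drug's effect.
5. I will analyze log final weight by diet, drug and their interaction, using one value per mouse. Everyone was collected on the same treatment day, so these weights are directly comparable.
6. I will report the growth-rate differences and the drug-to-vehicle weight ratios with 95% confidence intervals, along with a sentence on the pathology findings.

Everything I need is already in the folder, and I can start with the caliper sheet.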